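An early link in a chain can hold while a later one breaks. My reading today offered two examples.

Malaria parasites can establish cysts in a mosquito's gut and yet, in the heat, mostly fail to reach its salivary glands. Anyone counting cysts would greatly overestimate how many mosquitoes become infectious.

Long-stored algae can give a respectable fluorescence ratio with no detectable photosynthetic electron transport. The ratio describes the potential of whatever machinery still fluoresces, without making it run. Both readings stop before the step that fails.

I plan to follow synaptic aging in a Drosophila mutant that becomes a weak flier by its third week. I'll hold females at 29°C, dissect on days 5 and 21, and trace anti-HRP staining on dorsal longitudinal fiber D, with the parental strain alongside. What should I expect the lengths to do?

Membrane is my early link, and maintained synapses are my later one, so reassuring lengths could hide real decline.

The analogies can't predict growth, but aging poor fliers are known often to lengthen or keep their arbors as synapses deteriorate. I'll expect that, though background and perturbation can reverse the direction. The steadier indicator is the fraction of boutons retaining Synapsin and dPak. I'll add both stains, locate boutons by HRP alone in a fixed volume, and set thresholds from young controls. My main test will be whether those fractions fall further with age than in the parental strain.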